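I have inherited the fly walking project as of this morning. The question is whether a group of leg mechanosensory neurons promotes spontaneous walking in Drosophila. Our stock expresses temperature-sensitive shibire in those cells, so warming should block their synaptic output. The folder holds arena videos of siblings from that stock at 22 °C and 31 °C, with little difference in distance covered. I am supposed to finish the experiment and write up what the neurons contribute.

Every fly in these videos expresses the effector, including the cool controls. That comparison tells me only what warming adds. In worms, miniSOG in touch neurons can slow crawling without illumination, leaving treated and untreated siblings similarly impaired. Reports vary between labs, and I cannot assume this carries over to shibire, so I need to measure my own baseline. More videos of the same groups would not help.

First, I need conditions where reduced walking is visible. For worm touch neurons, that means undisturbed hermaphrodites on food. For flies, I will pilot the assay with a known sluggish mutant, fix sex, age, feeding and time of day, shield the arenas from vibration, and allow settling time.

Second, I will record carriers and background-matched noncarriers at both temperatures, keeping the mutant alongside them.

Third, I will estimate three speed differences with confidence intervals, accounting for arena and day:

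- The transgene effect is cool carriers minus cool noncarriers. This matters most, so I will read it first.
- The heat effect is warm noncarriers minus cool noncarriers.
- The added silencing effect is warm carriers minus cool carriers, minus the heat effect.

I must judge the controls by walking itself, since a fly could react to a poke and still move little on its own.

If cool carriers are already slow, a null cannot rule these neurons out. Nor would the slowness implicate them, because the insertion or background might be responsible. I would then try independent or weaker lines. If carriers match noncarriers at each temperature while the mutant is slow, the null is informative. If neither the transgene nor heat matters alone, the original comparison stands.

Finally, I will confirm with acute, reversible ACR1 silencing in retinal-fed flies, comparing 520 nm with 630 nm light. That needs no-retinal and no-expression controls, plus its own baseline check.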